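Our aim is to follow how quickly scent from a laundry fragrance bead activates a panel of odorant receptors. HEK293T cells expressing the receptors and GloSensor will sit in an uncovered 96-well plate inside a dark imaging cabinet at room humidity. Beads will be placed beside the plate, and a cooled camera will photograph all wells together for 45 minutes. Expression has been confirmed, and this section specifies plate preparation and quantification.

Light from these wells depends on the condition of the cells and reporter as well as on odorant arrival. Shallower medium shortens diffusion yet weakens the response, with 20 µL giving roughly a third of the peak at 50 µL. We will therefore start every well at 50 µL and keep volumes identical across plates. Responses will be measured after subtracting unstimulated wells of equal volume, frame by frame. Because the best volume for this cabinet is unknown, a pilot will compare 10 µL increments on both sides of 50 µL.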